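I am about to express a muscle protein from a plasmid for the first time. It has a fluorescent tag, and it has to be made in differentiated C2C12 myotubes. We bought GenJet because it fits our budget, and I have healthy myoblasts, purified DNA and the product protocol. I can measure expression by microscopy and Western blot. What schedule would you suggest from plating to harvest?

Make one major departure from the product protocol: keep the cells attached during transfection. Its suspension approach leaves many cells rounded, with poor fusion and little protein.

Plate 300,000 myoblasts per 35 mm dish about 36 hours ahead, aiming for 95% confluence.

On transfection morning, combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM and wait 15 minutes at room temperature. Aspirate the dish, add a fresh 200 µL serum-free DMEM so the cells stay just covered, and distribute the complexes drop by drop. Return it to 37°C for 20 minutes, then top up with 2 mL warm growth medium.

Start differentiation 3.5 hours later. Wash with PBS and add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Renew it daily.

Plan to harvest on day 7, since older monolayers can detach. Support for this schedule is limited to one myosin fragment, so image and blot a time course for your protein.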